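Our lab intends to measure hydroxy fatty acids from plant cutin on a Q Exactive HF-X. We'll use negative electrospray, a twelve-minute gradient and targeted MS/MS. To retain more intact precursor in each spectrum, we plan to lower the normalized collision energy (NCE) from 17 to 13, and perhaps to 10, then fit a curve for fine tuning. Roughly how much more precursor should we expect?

You're counting on a further benefit from turning down something that is already close to its lowest position. An instrument's output can level off before its displayed setting does, after which further reductions exist only on the screen.

Should that apply to your collision cell, 17, 13 and 10 will leave about the same fraction intact. You might gain nothing while believing that you had a gentler method, or blame the remaining fragments on unusually fragile analytes.

I'd be prepared for little or no gain. Lipid mediators, which are chemically close to your acids, often show unchanging relative intensities below about NCE 18 on the Q Exactive HF. That may reflect a lower bound on the energy delivered, though the cause hasn't been demonstrated. For an HF-X and your compounds, it remains a suspicion.

Settle it by scanning a standard repeatedly at 10, 18 and 20. If 10 preserves more precursor than 18, intermediate values are worth exploring. If they're indistinguishable, one point inside that stretch is enough, and if 20 is too, the edge lies higher. Build your tuning curve in two-unit steps just above the edge, widening toward 40, and use the fit only there. Take the measured plateau fraction as the most precursor that lowering NCE will preserve.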